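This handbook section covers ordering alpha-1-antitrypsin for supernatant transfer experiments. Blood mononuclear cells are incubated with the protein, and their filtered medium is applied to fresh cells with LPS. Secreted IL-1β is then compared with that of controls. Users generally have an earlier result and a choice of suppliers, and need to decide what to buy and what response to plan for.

1. Choose material purified with a reducing step, such as Zemaira, because suppression tracks free Cys232.
2. Measure every buffer-exchanged lot's thiols fluorimetrically, dividing blank-corrected molarity by protein molarity. Equal protein doses can contain very different thiol amounts.
3. Plan on little or no response from thiol-poor products such as Prolastin. A modestly discounted effect size would still be too optimistic.
4. Disregard rankings from ATP-triggered release, because oxidized protein is the active form there.
5. Pilot the purchased lot against a known active one, since evidence is limited and no thiol cutoff is validated.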